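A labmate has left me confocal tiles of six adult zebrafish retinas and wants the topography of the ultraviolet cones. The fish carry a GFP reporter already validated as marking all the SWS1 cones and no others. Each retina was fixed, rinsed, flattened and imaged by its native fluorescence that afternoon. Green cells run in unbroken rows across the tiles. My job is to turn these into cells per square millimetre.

A count of labelled cones is only as complete as the photoreceptor layer that reaches the microscope. That becomes a worry after wholemount in situ hybridization, whose harsh treatments seem to dislodge cones and can leave maps low and distorted. These retinas, though, were simply fixed and mounted, and the cells made their own label. They never went through the processing that would call for a separate counting eye. I will count the GFP cells at systematic random sites, divide each tally by the frame area, and draw the map from those values.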